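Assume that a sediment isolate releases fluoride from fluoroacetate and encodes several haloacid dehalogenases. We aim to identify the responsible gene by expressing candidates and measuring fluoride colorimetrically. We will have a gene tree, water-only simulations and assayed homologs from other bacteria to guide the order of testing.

No gene will be excluded by branch or simulated pocket size, since neither discriminates defluorinators. Residues outside the active site count in at least one homolog pair, so we will train a classifier on end-to-end sequences of the assayed homologs. It will set the order only if it surpasses nearest-homolog ranking on unseen clusters and enriches for hits in pilot assays.

Our report can call a high scorer "a candidate", whereas "the responsible gene" would overreach. We will assay every candidate, confirm hits with purified protein and ion chromatography, and assign responsibility only after a knockout test.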